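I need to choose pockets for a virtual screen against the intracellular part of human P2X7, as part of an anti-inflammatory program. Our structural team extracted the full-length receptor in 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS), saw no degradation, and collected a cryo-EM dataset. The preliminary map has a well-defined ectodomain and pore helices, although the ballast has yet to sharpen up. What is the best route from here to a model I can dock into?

Most teams would collect more images and try focused refinement, but processing cannot recover a domain that the sample does not hold in an ordered state. Your colleagues used a CHS level suited to rat or mouse P2X7. For the human protein, that can leave the cytoplasmic domains barely visible in an otherwise good map, and pockets built into such density would be guesswork.

Ask for a new preparation solubilized in 40 mM DDM and about 17 mM CHS. For 100 mL of extract, that means 2.04 g DDM and 1.03 g CHS Tris salt, sonicated as a stock until fully dissolved. The chromatography buffers need no additional sterol.

Have the team sort both datasets by 3D classification and compare the percentages of particles showing the cap, anchor and ballast. This check matters because 17 mM is known to be workable but has not been shown to be ideal. Then refine the complete particles, build the intracellular region, and select docking sites only where the density supports the side chains lining them.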